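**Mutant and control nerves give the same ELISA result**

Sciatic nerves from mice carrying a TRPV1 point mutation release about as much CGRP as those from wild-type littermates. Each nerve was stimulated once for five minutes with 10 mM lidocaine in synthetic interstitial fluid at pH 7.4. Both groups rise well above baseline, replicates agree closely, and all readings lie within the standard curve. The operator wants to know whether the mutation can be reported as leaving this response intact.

Matching genotypes can be misleading when lidocaine is applied at around 30 mM, or as an undiluted clinical solution. At 30 mM, wild-type release falls and a channel-independent route appears, drawing partly on internal calcium stores. Even nerves lacking both TRPA1 and TRPV1 can then resemble controls.

These nerves received 10 mM, so that explanation does not apply. At this concentration, release depends on the channels, and losing either removes over nine-tenths of it. A disabled TRPV1 would have been obvious. Take the result at face value and finish the ordinary analysis.

1. Convert the ELISA readings to CGRP concentrations using the standard curve, applying any dilution factors.
2. For each nerve, subtract the baseline fraction collected immediately before stimulation from the lidocaine fraction. The difference is its evoked release.
3. If both nerves from a mouse were used, average them so that each animal contributes one value.
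4. Plot the individual values by genotype, and compare the groups with a two-sided Mann–Whitney test.
5. Estimate the difference between groups with a confidence interval. Partial impairment should produce a smaller reduction than a knockout does, so use the interval to state how large a loss remains compatible with the data.
6. Report that the mutation caused no detectable reduction in lidocaine-evoked CGRP release, giving the concentration, exposure time and number of animals.

There is no need to repeat the experiment with a different concentration or to add a store-depletion treatment. In particular, do not raise the lidocaine concentration in the hope of drawing out a difference, since that would make a real defect harder to see.

Keep the conclusion to the response that was measured. A point mutation can spare activation by lidocaine while altering activation by heat, acid or capsaicin, and claims about those stimuli need their own experiments.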